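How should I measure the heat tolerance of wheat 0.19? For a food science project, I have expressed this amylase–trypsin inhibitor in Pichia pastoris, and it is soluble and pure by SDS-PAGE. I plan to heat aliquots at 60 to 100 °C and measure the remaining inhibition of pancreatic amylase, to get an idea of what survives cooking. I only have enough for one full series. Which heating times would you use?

Test a little unheated protein before choosing any times, because there may be no activity to lose. Soluble 0.19, CM1 and CM3 from Pichia can lack both α-amylase and trypsin inhibition, as can CM3 from human cells. Tags, glycosylation, folding or missing partners might be responsible, but the cause is unsettled, and insect amylase is no assured fix.

Run a dilution series and calculate I = 1 − (rate with protein / rate with matched buffer), using background-corrected rates. If your 0.19 inhibits amylase dose-dependently and a mock purification does not, go ahead. Choose a dose in the roughly proportional range and report 100 × I(heated) / I(unheated).

If the curve is flat, pilot α-glucosidase with acarbose as a positive control. It is the best-supported target for human-cell CM3, though even that evidence is sparse and may not carry over to your protein.

Since your real interest is cooking, consider extracting native inhibitors from flour. Amylase inhibition is appropriate for those, and you would have enough material to try several heating times.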